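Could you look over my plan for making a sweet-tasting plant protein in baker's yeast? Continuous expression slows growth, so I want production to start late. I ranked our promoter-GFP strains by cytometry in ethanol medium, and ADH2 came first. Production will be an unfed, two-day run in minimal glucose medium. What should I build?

Fluorescence from ethanol-grown yeast does not predict expression after glucose runs out. In a batch like yours, ADH2 may deliver only about a thirtieth of its ethanol level. Build SSA1 first, since it rises across the transition and peaks around two days. HXT7 peaks around one day and makes a useful backup.

The evidence for SSA1 is thin and reporter-based, so follow all three GFP strains in production medium from early growth to harvest. Take the two best at staying low early and high late, and compare growth and sweet protein yield.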